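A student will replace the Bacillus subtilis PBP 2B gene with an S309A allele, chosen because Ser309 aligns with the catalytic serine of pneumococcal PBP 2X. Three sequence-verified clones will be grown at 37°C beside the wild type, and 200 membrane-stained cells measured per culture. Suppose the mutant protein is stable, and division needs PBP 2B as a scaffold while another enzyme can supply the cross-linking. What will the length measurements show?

I start with what sets length: a rod gets longer when division lags behind elongation. Removing PBP 2B altogether would give filaments, because the division machinery needs it to assemble. A serine-to-alanine change is much gentler. The protein is stable, its membrane anchor and partner-binding regions are intact, and the scaffold should still form, with the other enzyme cross-linking the septal wall.

Could I be fooled because the residue was chosen by alignment, leaving an enzyme that still works? The alignment would have to have picked the wrong serine, or something else would have to replace it as the nucleophile. Neither is likely. PBP 2B and pneumococcal PBP 2X are closely related class B enzymes, and the catalytic serine lies in the strongly conserved SxxK motif, which is hard to misassign. Alanine has no hydroxyl to form the acyl-enzyme intermediate, so transpeptidation should be effectively abolished. Loss of fluorescent penicillin labelling would confirm this directly, but residual activity wouldn't change my prediction, since catalysis by PBP 2B is dispensable here anyway.

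I also wonder whether the dead enzyme could occupy the septum and obstruct its substitute, or whether the substitute might simply be slower. Either could delay division a little. To produce filaments, though, cross-linking would have to fall persistently behind growth, which doesn't fit with another enzyme being able to supply it. A modest delay would just make the cells divide at a slightly greater length.

I therefore expect all three clones to have lengths close to the wild type, roughly 3 to 5 µm depending on the medium, perhaps with a slightly higher mean. The distributions should overlap broadly, and the membrane stain should show regular septa, with no substantial population of aseptate filaments.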